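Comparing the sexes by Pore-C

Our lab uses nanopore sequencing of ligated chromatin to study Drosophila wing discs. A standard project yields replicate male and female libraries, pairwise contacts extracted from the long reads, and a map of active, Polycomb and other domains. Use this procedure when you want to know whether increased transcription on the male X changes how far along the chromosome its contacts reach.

1. Equalize cis coverage and balance chromosomes individually without the first two diagonals, so that depth cannot drive the comparison.
2. Fit log-log slopes to median contacts over the linear range, initially 50–375 kb. Include autosomes to show ordinary variation, since the expected X shift is only around 0.1.
3. Simulate paired X chromosomes as self-avoiding, semiflexible chains, tethering all active beads, three quarters of Polycomb beads and half the rest. This represents females, whose homologs lie together.
4. Always repeat the dynamics with separated, untethered chains and the same state map. A solitary fibre apparently flexes more and gains distant contacts, so it can mimic the effect of transcription. Neither downsampling nor deleting inter-homolog reads reproduces this refolding.
5. Fit both simulations using contacts within 160 nm from a few hundred trajectories. The slope difference gives the shift expected from unpairing.
6. Examine inactive domains separately, because flattening there is consistent with lost pairing.
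7. Vary the model's stiffness before crediting any excess to transcription, because support for the pairing effect comes from just one model.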